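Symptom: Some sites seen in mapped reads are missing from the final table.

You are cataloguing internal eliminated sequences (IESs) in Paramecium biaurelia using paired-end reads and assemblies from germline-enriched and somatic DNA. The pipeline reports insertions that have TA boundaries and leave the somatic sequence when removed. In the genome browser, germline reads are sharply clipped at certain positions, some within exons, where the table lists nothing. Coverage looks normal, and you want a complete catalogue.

Possible cause: Two IESs may be separated by just one or a few retained nucleotides. With so little to anchor on, the aligner opens a single gap. Treating that gap as one element deletes the spacer and one retained TA as well, so the pipeline usually drops both IESs. Loosening the match requirement would merely admit one element with the wrong structure.

Fix: Try two deletions before discarding any candidate.

1. Rerun the first pass over all equivalent gap positions, writing rejections to a file.
2. Separately call somatic positions with a surplus of read-alignment ends, without selecting for TA. Use the fraction at TA as a check, for which about 99% is attainable.
3. Cross-reference the lists. Fetch the rejected insertion for every read-only site, or reassemble the region.
4. For these sites and the remaining rejections, look for two neighbouring TAs at the somatic junction. Scan the germline segment for an internal copy with an identical spacer. Start at one spacer base and stop at the distance where your aligner dependably separates elements.
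5. Split only if both pieces have TA boundaries, both meet your confident minimum (about 26 bp with one TA), and their combined removal restores the somatic sequence base for base. The two lengths must sum to the net insertion. List two IESs, flagging uncertain splits.
6. Demand reads covering the spacer and outer junctions, as AT-rich sequence readily matches by accident. Amplify and sequence a selection of discordant sites from independently prepared DNA.

Limits: The first pass probably misses a few percent of IESs, and not all of those will be pairs. Splitting has not been formally evaluated, which makes step 6 necessary. Check sensitivity against cloned IESs, but full recovery says nothing about pairs if that set contains none. Score nested IESs separately, using excision intermediates or a line that retains the outer element. Do not apply this fix to imprecise elimination.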